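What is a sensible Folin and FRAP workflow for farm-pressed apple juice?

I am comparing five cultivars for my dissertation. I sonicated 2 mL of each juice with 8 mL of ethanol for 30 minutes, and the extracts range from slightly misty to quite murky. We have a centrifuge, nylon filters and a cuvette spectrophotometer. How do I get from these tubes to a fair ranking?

Add the reagents while the extracts are still murky, and save filtration for the moment before you read. Fine solids can retain reactive compounds despite sonication, and leaving them in probably lets those compounds contribute colour. Clearing first can lose something like a quarter of the response. Fast centrifugation can cost at least as much Folin signal as filtration, and your cultivars may lose different amounts.

Your extraction is fine, so continue from there.

1. Mix each tube back into suspension before every dilution or transfer.
2. Carry out the whole Folin or FRAP incubation with the solids present. Start tubes at intervals long enough to filter each one.
3. Push the finished mixture through 0.22 μm Nylon 66. Read straight away, at 760 nm for Folin or your usual FRAP wavelength.
4. Put standards and reagent blanks through those same steps.
5. Convert readings using dilution factor × (blank-corrected absorbance − intercept) / slope. Include your fivefold extraction dilution. With gallic acid standards, this gives Folin results in gallic acid equivalents.

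For controls, read reacted standards both filtered and unfiltered to reveal dye binding, prepare a filtered sample blank without colour reagent, and make sure two dilutions give matching answers.

This has not been established for every juice or membrane, so also run portions of your clearest and murkiest extracts in both orders. Early clarification costs 100 × (1 − result clarified before / result clarified after) percent. If that is trivial, either order will do. Describe your ranking as one of assay response, since ascorbate contributes to both assays.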